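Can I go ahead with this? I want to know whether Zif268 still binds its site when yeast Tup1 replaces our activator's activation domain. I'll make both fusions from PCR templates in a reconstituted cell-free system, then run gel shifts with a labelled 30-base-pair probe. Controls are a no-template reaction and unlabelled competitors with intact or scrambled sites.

Best answer: A corepressor on a binder with a short site can be trouble, because it may silence genes at chance matches throughout a genome. That is probably why Zif268–Tup1 stalls yeast colonies when the activator doesn't, and why TetR is preferred for repressors in cells.

For that harm to arise, though, there must be chromosomes to silence and cells that need to grow. Your protein is made and tested entirely in a tube, so neither is present.

Run it as planned, with Zif268. Look for a shifted band that is missing from the no-template lane, and that the intact competitor removes while the scrambled one doesn't.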